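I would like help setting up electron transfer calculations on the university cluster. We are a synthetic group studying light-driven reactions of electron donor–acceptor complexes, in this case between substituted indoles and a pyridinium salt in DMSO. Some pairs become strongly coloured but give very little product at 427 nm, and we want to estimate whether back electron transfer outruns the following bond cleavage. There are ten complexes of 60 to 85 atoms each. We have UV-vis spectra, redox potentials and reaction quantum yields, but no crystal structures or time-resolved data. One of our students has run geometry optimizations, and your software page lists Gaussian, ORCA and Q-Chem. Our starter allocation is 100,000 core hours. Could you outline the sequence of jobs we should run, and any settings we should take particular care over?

Start with one productive and one unproductive pair to check accuracy and cost.

1. Search stacking geometries with CREST, keeping about five each.
2. Optimize with ωB97X-D/def2-SVP in continuum DMSO, checking frequencies and counterion effects.
3. Run TDDFT (ten roots, def2-TZVP) against your spectra, using state-specific solvation for charge-transfer energies.
4. Calculate couplings to the ground state by fragment charge difference in Q-Chem. Mixing with local excitations near the charge-transfer state can inflate two-state values. This varies by system, so check against a multistate calculation including those excitations and the ground state.
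5. Combine these with four-point internal reorganization energies, a solvent term and your redox potentials in Marcus–Levich–Jortner rates. Classical Marcus underestimates strongly inverted recombination.
6. Calculate the reduced pyridinium's cleavage barrier once, since the salt is shared.

Your allocation should suffice. Compare the predicted fraction cleaving with your quantum yields, trusting trends over absolute values, since radical chains can inflate yields.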